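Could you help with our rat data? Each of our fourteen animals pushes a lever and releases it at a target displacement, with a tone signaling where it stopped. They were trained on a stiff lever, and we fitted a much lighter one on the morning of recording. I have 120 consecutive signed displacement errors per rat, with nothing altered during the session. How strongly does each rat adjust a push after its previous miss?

The lighter lever arrived on recording day, so the first pushes probably show rats learning its response. Those large errors share a sign and would dominate a regression on all 120 trials, lowering the apparent correction rate.

Find each rat's settled stretch first. Fit an intercept-only bisquare regression to its last ten errors and record the 95% confidence interval width, 2·t(0.975, n−1)·SE, where n counts trials and SE is the standard error. Add one earlier push and refit, continuing back to the first. Keep the window with the narrowest interval, because stable pushes tend to narrow it while learning pushes widen it.

Inside that window, robustly fit e[t+1] − e[t] = b0 + b1·e[t], where e is signed error. Report −b1, its interval and the trials used.

Support for this rule is mainly simulated, so check that the selected errors lie flat near zero and that a later start gives a similar answer. Distrust very short windows. Compare the rate with shuffled errors from the window, since independent noise alone gives about one.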